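The first application of a treatment is often a poor guide to the fifth, because effects tend to wear down with exposure.

Psychologists meet this when they play an emotional film clip before each round of a choice task. Volunteers go on reporting that the clips change their mood, but the influence on their choices can dwindle sharply. Nobody knows why.

Microbiologists meet it when they treat the yeast Candida with fluconazole and cyclosporin A. Live cells become scarcer over the first day, yet the culture is growing again by the third. This too is unexplained, and the two cases need share nothing beyond their shape.

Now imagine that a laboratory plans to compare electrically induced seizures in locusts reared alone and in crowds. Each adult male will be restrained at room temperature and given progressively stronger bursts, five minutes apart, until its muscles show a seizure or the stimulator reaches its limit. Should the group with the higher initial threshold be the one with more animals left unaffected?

Perhaps, but the strongest burst arrives, like the last clip or the third day of drugs, after much exposure. A group that merely adjusts faster could be declared naturally resistant.

For locusts this is conjecture. In fruit flies, however, bursts below threshold can apparently ward off later seizures, despite five-minute pauses and unequally among genotypes, so an unaffected animal need not have a high threshold. The laboratory should start a random half of each group well above the usual seizure voltage, keep the same upper limit, and compare the proportions seizing under both schedules. Only a gap that appears under both should be read as baseline resistance.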